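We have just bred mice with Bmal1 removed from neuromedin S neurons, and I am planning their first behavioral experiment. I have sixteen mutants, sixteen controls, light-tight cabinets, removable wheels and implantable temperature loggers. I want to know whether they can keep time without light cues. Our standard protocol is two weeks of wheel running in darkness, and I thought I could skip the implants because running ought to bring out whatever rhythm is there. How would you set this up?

Use the implants and allow four weeks, because your answer may depend on what you measure and when. These mice, like those lacking Bmal1 in AVP neurons, can keep weak home-cage and temperature rhythms while gradually losing the rhythm in a wheel assay. In the AVP line, the loss typically takes 10–20 days. Two weeks could therefore overstate persistence, while a longer record of running alone could miss a surviving rhythm.

First, divide each genotype between cages with and without wheels. Log temperature in all of them, entrain the animals together, and start darkness on the same day.

Second, fix days 1–7 and 22–28 as your scoring windows. Run a chi-square periodogram for every animal, readout and window, and tabulate the share that is rhythmic. A test across the whole month can succeed solely because of the first few cycles. Keep genotype comparisons within one readout, housing condition and window.

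Third, find the time of any breakdown on the actograms. Believe a negative score only if controls remain rhythmic over equally few days and the mutant is running enough to assess.

Fourth, compare the readouts. If temperature keeps cycling while running loses its pattern, suspect an output-specific defect. If both fail only where there is a wheel, suspect wheel access. If rhythms also fail without wheels, suspect time in darkness.

Finally, arrhythmic behavior would not prove that the central clock has stopped. If you go on to SCN slices, examine shell and core individually for each cycle, and check conflicts with behavior by cell-specific fiber photometry. Remove a 24-hour moving average from the signal and smooth it. Each peak is halfway from an upward zero crossing to the next downward one, and successive peaks give the period.

Not every lab sees the same pattern, and the supporting evidence is limited, so let your two housing groups test it. With eight mutants in each, report confidence intervals, which will be wide.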